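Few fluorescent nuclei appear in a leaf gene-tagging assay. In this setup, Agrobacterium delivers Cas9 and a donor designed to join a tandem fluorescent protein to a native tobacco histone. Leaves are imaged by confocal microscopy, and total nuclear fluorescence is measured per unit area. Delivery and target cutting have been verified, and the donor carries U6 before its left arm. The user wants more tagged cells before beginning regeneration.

A possible cause is the placement of U6. A promoter that adds nothing at the left end can raise knock-in severalfold from the right end, even with a kilobase-scale insert. Check this before substituting a polymerase II promoter, because opening the donor may not require a full transcript. Simply deleting U6 risks regenerating no tagged plants.

1. Prepare matched donors with no promoter, with forward U6 outside the left arm, and with reverse U6 outside the right arm. Enclose each full module between guide sites.
2. Use an in-frame, intron-containing reporter, and keep the nuclease, guides and microscope settings constant.
3. Image randomly chosen fields after two days. Divide each donor's background-corrected fluorescence by that of the promoterless donor, repeating for at least three independent experiments.
4. Regenerate with the strongest design, or with right-end reverse if comparison is impossible. Confirm plants by sequencing both junctions from outside the arms, then check insert integrity and inheritance.

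Little evidence exists on which end wins at different loci. Treat a null result as applying only to the arrangement tested.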